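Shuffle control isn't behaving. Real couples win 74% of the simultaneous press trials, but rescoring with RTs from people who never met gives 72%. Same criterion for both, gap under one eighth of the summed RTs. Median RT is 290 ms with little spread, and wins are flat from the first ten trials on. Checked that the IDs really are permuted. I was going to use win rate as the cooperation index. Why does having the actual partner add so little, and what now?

Your shuffle is probably working, and it shows that people can win just by reacting to the same cue. At 290 ms each, the tolerance is 580/8, or about 73 ms, and two independent people with tight RTs usually land that close. The flat learning curve fits, since they had little to learn. I wouldn't use raw win rate as a cooperation index.

With the existing data, I'd try these in order:

- Compare each couple with its own null by shuffling one partner's trials within blocks about 1,000 times. This preserves their speeds and isolates trial-specific coupling.
- Test whether the signed gap on one trial predicts each person's adjustment on the next. Compare with pseudo-pairs, because regression to the mean mimics correction.
- Plot real and shuffled wins across tolerances from 10 to 80 ms, reporting the whole curve as exploratory.

If these show nothing, the task probably elicited little coordination. For the next version, discourage racing by replacing each RT below 1.6 s with (exp(RT) − 1)/2.5, in seconds, when computing the tolerance only. Tell couples that responding fast is harder, withholding the formula and breakpoint. Alternatively, ask couples to press together about two to four seconds after the cue without counting aloud, show who was early, and use a fixed tolerance, since yours rewards simply slowing down, even with the penalty. The penalty may not help in every sample, so pilot a few couples and check that they clearly beat the shuffle before recruiting more.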